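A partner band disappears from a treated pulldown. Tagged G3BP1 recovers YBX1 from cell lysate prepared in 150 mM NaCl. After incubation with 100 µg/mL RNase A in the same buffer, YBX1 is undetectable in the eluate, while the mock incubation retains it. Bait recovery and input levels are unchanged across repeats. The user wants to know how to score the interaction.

This pattern arises when an association relies on RNA that the nuclease can reach. Score it as RNA-dependent, and report the treated partner/bait ratio relative to the mock ratio.

Ordinary buffer can mislead when a band persists, because dense mRNA-protein packing may block cleavage. Such bands need further digestions at 450 and 600 mM NaCl, with matched controls lacking enzyme. YBX1 was released at 150 mM, which shows that shielding did not hide its dependence on RNA. No higher-salt digestion is needed for this partner.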